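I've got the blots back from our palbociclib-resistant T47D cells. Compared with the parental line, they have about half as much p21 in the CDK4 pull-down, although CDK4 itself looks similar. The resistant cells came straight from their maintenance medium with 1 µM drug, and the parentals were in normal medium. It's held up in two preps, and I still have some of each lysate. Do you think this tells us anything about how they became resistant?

Not yet, because only the resistant cells were in drug. Palbociclib itself can displace p21 from cyclin D/CDK4 complexes, which could explain the whole difference.

Blot your remaining lysates for total p21, normalise the pulled-down p21 to recovered CDK4, and run a CDK2 IP if there is enough. Lower total p21 suggests reduced abundance, while more on CDK2 suggests redistribution. Probe for Rb, cyclin E1 and CDK6 too, as these are common routes to resistance.

Then compare both lines with and without 1 µM drug for 24 hours, after a 48 to 72 hour washout of the resistant cells, with EdU to track cell cycle differences. If the gap persists under matched conditions, test whether p21 knockdown in the parentals shifts their dose response.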